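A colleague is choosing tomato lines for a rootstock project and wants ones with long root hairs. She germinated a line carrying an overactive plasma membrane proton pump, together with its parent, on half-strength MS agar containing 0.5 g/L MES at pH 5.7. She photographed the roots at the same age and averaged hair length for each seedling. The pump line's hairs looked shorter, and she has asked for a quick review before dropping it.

Keep the line for now. Her plates contain only about 2.5 mM MES, and an overactive pump may acidify that medium enough to stop hairs growing early. In Arabidopsis, this can make a line look short-haired even though it outgrows wild type when the pH is held steadier.

She should resow both tomatoes on her original medium and on medium with 10 mM MES (1.95 g/L anhydrous). Both should be adjusted to pH 5.7 with KOH, ideally with potassium matched. After imaging everything at one age, she should calculate pump line minus parent on each medium and test the genotype-by-buffer interaction, using seedlings or plates as replicates. If the deficit vanishes or changes sign with more buffer, acidified agar is the likely cause.

The supporting evidence is limited to one Arabidopsis pump, so 10 mM is only a starting point for tomato. She should check the pH beside the roots and, if it still falls, try more MES while confirming that the parent grows normally.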